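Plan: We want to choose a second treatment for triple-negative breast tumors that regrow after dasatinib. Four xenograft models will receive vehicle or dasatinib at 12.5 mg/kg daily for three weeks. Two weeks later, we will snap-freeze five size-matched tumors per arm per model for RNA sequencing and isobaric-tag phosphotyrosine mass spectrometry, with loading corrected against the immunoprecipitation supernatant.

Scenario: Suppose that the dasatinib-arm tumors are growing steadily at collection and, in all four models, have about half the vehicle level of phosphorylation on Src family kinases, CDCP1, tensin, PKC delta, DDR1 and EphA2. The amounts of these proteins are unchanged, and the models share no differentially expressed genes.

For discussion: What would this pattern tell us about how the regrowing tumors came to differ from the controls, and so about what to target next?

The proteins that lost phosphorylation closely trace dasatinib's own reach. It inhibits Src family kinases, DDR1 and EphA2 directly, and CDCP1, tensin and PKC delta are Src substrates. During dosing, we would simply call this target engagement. Does a gap of two weeks entitle us to call it anything else? Dasatinib leaves plasma within hours, but that does not tell us how quickly a tumor recovers from three weeks of daily exposure. Here several separate targets are down together in every model, with unchanged protein amounts and no shared expression change. There is a real risk that we are simply seeing the treatment's lingering footprint. Whether retained drug or a slowly reversing change in the tissue maintains it cannot be told from these data.

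Steady growth does not conflict with that reading, since half the usual phosphorylation may be ample, and sensitive tumors also regrow once dosing stops. We would have no grounds to claim that resistant clones had been selected or that another pathway had taken over.

We should report persistent suppression of dasatinib's targets and choose no second treatment from this pattern. Measuring dasatinib in the frozen tumors and collecting a later set would show whether drug remains and whether the suppression fades.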